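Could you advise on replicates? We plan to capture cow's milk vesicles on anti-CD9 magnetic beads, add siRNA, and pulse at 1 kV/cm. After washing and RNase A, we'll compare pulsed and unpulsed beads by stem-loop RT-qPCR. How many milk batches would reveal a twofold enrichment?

Before counting batches, notice that you measure a solid that has been bathed in your analyte. Large surfaces collect dissolved molecules through many weak contacts. Cartridges of DNA-coated beads meant to recognise lead, for instance, hold other metals too in dilute buffer.

I suspect your beads will keep siRNA in both arms, dragging the ratio toward one. They do this with miRNA mimic, even after RNase, and replication cannot remove that bias.

Block them before adding cargo: give them 25 µg/mL poly(A) RNA for five minutes at room temperature, and leave it in. Pilot this on your milk vesicles, where it should lower the unpulsed signal. Then compare 0, 1 and 3 kV/cm, since the highest loads more mimic, and calculate your batch number from the variation among blocked samples.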